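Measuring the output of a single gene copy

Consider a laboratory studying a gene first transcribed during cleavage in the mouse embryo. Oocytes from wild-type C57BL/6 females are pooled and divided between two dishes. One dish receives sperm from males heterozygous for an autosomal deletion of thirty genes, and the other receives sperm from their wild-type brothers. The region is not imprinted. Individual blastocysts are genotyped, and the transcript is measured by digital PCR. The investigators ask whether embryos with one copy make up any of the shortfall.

A comparison of this kind requires that the groups begin with equivalent eggs. That requirement can fail when a large deletion is inherited from the mother, because reduced dosage during oogenesis may alter the egg and raise the embryo's own transcription. Compensation then appears stronger than it is, and reciprocal crosses are needed to reveal the parental effect.

In this example, both dishes were filled from one pool of wild-type oocytes. The deletion arrived at fertilisation and cannot have influenced how the eggs were made. The standard calculation therefore applies.

Blastocysts are matched for stage, and their measurements are normalised to reference transcripts encoded outside the deletion. The mean of the one-copy embryos is divided by the mean of the two-copy controls to give R. Since an uncompensated gene yields 0.5, the proportion of the shortfall made up is (R − 0.5)/0.5, or 2R − 1. Resampling embryos within each genotype supplies a confidence interval. An interval for R lying wholly between 0.5 and 1 is read as partial compensation.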